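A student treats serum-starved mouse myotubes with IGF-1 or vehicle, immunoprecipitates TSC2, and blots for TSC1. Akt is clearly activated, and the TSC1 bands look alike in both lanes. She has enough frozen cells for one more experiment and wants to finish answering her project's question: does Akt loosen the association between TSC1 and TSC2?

**1. What should she do with the remaining cells?**

She should immunoprecipitate Akt with a pan-Akt antibody and measure the TSC1/TSC2 ratio in the eluate from each condition. She should blot for Akt too, allow milligrams of lysate, and include inputs and an IgG control.

**2. Why did her first experiment leave the question open?**

A TSC2 antibody samples all the cell's TSC complexes, and Akt may occupy fewer than one in a hundred. The overall signal drops by roughly f × d, where f is the fraction bound to Akt and d is the share of those losing TSC1. If f is 1% and d is one half, the drop is 0.5%, which no blot resolves.

**3. How should she interpret the new bands?**

Lower TSC1/TSC2 with steady TSC2/Akt indicates altered composition, whereas both subunits fading together means Akt binds less complex. Active Akt might also prefer TSC2 that already lacks TSC1. Support for this approach is mostly semiquantitative, so she should eventually repeat it, adding an Akt inhibitor to test causation.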